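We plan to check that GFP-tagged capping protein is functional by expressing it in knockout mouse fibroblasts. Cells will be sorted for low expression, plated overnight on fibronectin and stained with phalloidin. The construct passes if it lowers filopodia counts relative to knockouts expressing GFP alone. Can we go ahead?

A rescue test depends on the defect being visible under the assay conditions. If those conditions already suppress it, a working replacement has nothing to correct and scores like a dead one.

Fibronectin is liable to do this to your GFP-only control. On it, knockout fibroblasts show surplus stress fibers and focal adhesions but no excess filopodia, probably because firm adhesion raises membrane tension. You could end up discarding a good construct.

First establish the phenotype across surfaces of different adhesiveness. Plate parental cells and GFP-only knockouts sparsely on bare glass and poly-L-lysine, where the knockouts form many filopodia, with fibronectin alongside. Match the serum, and fix gently in warm 4% paraformaldehyde for 20 minutes to keep poorly attached cells. Then test the construct on a surface that clearly separates those controls, asking whether it returns counts to the parental level there.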